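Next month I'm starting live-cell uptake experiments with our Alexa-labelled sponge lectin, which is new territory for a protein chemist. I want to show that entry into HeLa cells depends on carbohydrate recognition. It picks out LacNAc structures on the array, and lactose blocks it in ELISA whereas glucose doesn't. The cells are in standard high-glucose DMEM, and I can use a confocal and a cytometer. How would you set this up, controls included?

I would compare uptake with and without lactose, quantifying by cytometry and confirming entry by confocal. Your DMEM is fine because glucose doesn't compete, but omit serum during the assay, since its glycoproteins carry LacNAc.

1. Grow cells to 70% confluence in 24-well plates and glass-bottom dishes. Wash and equilibrate for 30 minutes in phenol red-free DMEM with 0.1% BSA.
2. Pilot 1, 5 and 20 µg/mL lectin for 15 and 60 minutes at 37 °C. Choose the lowest clear dose, as lectins can be toxic and clump cells.
3. Preincubate lectin for 30 minutes with no sugar, 50 mM lactose or 50 mM sucrose (the osmotic control), keeping the sugars present during uptake. Include unstained cells and a 4 °C sample for surface binding alone.
4. Chill and strip surface lectin with three five-minute washes of 100 mM lactose. The 4 °C sample should approach background. If it doesn't, trypan blue quenches surface Alexa 488.
5. Trypsinise and record median fluorescence from 10,000 live single cells, in three independent experiments.
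6. Collect z-stacks with Hoechst and labelled transferrin, which marks endosomes and checks that lactose spares general endocytosis. Avoid WGA counterstains, which may compete.

Inhibition by lactose but not sucrose supports your claim. For independent evidence, reduce complex N-glycans with 10 µM kifunensine for 48 hours, remembering that O-glycans and glycolipids may sustain some uptake.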